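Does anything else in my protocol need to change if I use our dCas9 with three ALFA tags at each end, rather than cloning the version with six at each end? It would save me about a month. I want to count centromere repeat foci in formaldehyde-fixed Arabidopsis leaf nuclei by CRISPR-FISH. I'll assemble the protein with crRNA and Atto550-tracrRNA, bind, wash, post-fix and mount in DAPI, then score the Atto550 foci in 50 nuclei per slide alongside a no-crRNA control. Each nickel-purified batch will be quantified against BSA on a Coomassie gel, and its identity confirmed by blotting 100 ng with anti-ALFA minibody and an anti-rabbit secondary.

Your dCas9 first meets a nickel column, where capture depends on its His tag, so the number of ALFA repeats plays no part. On the Coomassie gel, the version with six tags in total will run roughly 10 to 15 kDa below the version with twelve, depending on the linkers. Comparison with BSA gives mass in either case, and the resulting difference in molarity is only several percent for a protein this large. That is within the uncertainty of the gel estimate and too small to matter for assembly.

The blot is the only place where anything binds ALFA. Halving the epitopes could weaken the band, but 100 ng is a generous load for a high-affinity binder that ordinarily detects even a single tag. You are asking only whether the right protein is present, and its quantity comes from the gel, so a somewhat lighter band would not alter how much you use. The pairing of minibody and anti-rabbit secondary depends on the minibody's Fc portion and is the same for either construct.

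Next the protein takes up crRNA and Atto550-tracrRNA, enters a fixed nucleus and binds the centromere repeats. Each complex carries one labelled tracrRNA however many tags it has. Through washing, post-fixation and mounting, no anti-ALFA reagent touches the slide, so the brightness of a focus depends on how many complexes remain on the repeat array. Shorter terminal extensions give no reason to expect poorer guide loading, nuclear access or DNA binding, and formaldehyde has plenty of lysines on dCas9 itself to crosslink. Nonspecific sticking is already covered by the no-crRNA control. Neighbouring centromeres may merge into one focus, but that would happen equally with either protein.

Extra tags would earn their month of cloning if you were amplifying the microscope signal through ALFA detection, but you are scoring the dye on the RNA. Use the construct with three tags at each end and keep the protocol as written.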